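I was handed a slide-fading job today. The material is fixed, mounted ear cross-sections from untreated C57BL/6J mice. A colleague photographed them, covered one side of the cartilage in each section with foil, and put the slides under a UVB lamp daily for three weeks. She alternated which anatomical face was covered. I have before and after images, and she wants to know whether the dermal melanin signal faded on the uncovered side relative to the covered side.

The tissue was fixed and sectioned before it ever saw the lamp, and that settles my choice of reference.

I would hesitate if these ears had been irradiated on living mice. There, repeated UVB on one face can lower dermal melanin on the shaded face while the total stays near normal, so comparing faces exaggerates the gain. I would then need unirradiated animals for each face and for the sum. But a fixed section cannot mount a biological response, and the foil blocks the light. The covered side is a sound control that shares the same mountant, storage and imaging sessions.

So I will do the ordinary paired analysis. I will outline identical dermal regions in the before and after images and measure background-corrected optical density. For each side I will calculate after divided by before, then divide the uncovered result by the covered result. I will average sections within each donor mouse and report the ratio with a confidence interval. A ratio convincingly below one means fading. I do not need additional animals.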